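Anyone dosing a sealed epithelial sheet would assume that glowing cells belong to it. Yet, I read, rare positives can be unpolarised cells perched on top. Flattened images count them as members, and side views are needed to tell them apart.

Membrane simulators have a related difficulty. A calcium ion touching a lipid and one still wrapped in water can occupy the same depth, so depth profiles obscure binding differences. Direct contacts must be counted. Both readouts confuse proximity with membership.

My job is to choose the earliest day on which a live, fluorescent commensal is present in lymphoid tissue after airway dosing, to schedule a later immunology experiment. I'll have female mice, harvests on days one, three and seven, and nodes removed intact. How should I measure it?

Plating is tempting, but a homogenate erases position. Bacteria on the capsule or in attached lymphatics would be my perched cells, or my unbound ions. They could make me date entry too early.

Those outsiders can produce hundreds of colonies by themselves, so each day needs animals for both culture and microscopy. I'll keep the surrounding tissue on, stain for B220 and CD3, and tile complete sections, cutting through the whole node if bacteria are sparse. I'll tally surroundings, capsule and subcapsular sinus, and each lymphoid zone separately. My day will be the first with both positive plates and intact bacteria in those zones.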